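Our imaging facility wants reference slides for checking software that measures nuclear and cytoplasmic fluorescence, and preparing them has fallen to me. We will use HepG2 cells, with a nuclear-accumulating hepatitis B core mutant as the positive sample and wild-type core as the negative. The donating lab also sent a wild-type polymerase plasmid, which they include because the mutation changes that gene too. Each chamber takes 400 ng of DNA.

These slides are useful only if the two samples really differ. Splitting the DNA evenly would deliver polymerase to more cells, but polymerase tends to keep core out of the nucleus, and my positive could end up looking mixed. We might then blame the software.

I will give polymerase less than a fifth of the core plasmid's mass. The upper bound is 400/6, about 67 ng, so both samples start with 50 ng polymerase and 350 ng core. That bound comes from limited experience in Huh7 and may not carry over to HepG2. To check, I will put 0, 12, 25 and 50 ng against a fixed 350 ng of mutant, fill with empty vector, and favor the low end if nuclear staining fades.

Nor can I assume that wild type is a clean negative, because it may be nuclear early or when weakly expressed. I will survey a few doses and harvest times, then prepare both samples under identical conditions with one antibody. Before releasing the slides, I will compare expression by blot and score coded samples by eye.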